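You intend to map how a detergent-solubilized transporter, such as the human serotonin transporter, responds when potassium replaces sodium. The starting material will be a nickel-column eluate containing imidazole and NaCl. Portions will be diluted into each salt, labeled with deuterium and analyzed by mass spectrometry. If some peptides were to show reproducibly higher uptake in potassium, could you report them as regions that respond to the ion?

The usual approach is to subtract one condition from the other and assume that anything inherited from the shared eluate cancels, but this fails when only one state responds to the carryover. Serotonin transporter samples containing imidazole take up more deuterium in several regions in K+, with no substantial change in Na+. The best bet is that imidazole itself does this, though leftover sodium or handling may play a part. The result can be a false increase, an exaggerated one or hidden protection. With another transporter, treat this as a risk to check.

**Why routine checks miss it.** Replicates repeat the bias, and a control run only in Na+ looks clean. Peptide location cannot decide the matter either. Extracellular loop 3 and the intracellular part of transmembrane segment 12 lie in affected regions, yet K+ still raises their uptake after dialysis.

**For new samples.** Dialyze the protein into each target buffer before labeling. This is the step that matters most. Dilution leaves a good deal behind: a fourfold dilution of 300 mM imidazole gives 75 mM, and a further 6.5-fold dilution still gives about 12 mM.

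**For existing data, or to justify dilution:**

1. Divide the eluate's imidazole concentration by your successive dilution factors to find the levels during equilibration and labeling.
2. Reserve some eluate, and dialyze the rest of that batch into each ion buffer.
3. For each ion, prepare dialyzed protein, dialyzed protein with pH-matched imidazole at the carryover level, and diluted eluate.
4. Label all six conditions in triplicate at two or three times.
5. Within each ion, compare diluted with dialyzed protein. A gap beyond your replicate error means the preparation matters.
6. See whether the add-back reproduces that gap. If it does, imidazole accounts for it.

Keep simple dilution only if neither ion shows an effect. Otherwise, report as ion responses only the differences that survive dialysis.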